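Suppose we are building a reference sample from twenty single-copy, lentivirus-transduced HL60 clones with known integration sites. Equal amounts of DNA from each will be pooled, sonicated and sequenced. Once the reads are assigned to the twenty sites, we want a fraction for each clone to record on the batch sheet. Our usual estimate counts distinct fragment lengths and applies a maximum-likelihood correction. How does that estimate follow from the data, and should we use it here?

Start with one cell, which contributes one vector junction. Sonication breaks the neighbouring DNA at a roughly random position, so junctions from different cells usually give different fragment lengths. PCR multiplies the fragments without changing those lengths. Counting distinct lengths therefore approximates counting sampled cells, and the maximum-likelihood correction allows for chance coincidences. It follows that a clone's fraction is its corrected count divided by the sum of corrected counts over all sites.

This estimate can run well low when a clone makes up 50–75% of a sample, probably because so many fragments use up the available lengths. Such clones are better counted by linker unique molecular identifiers (UMIs) or raw reads.

Here, twenty equal contributions put every clone at 5%. That lies within the 1–10% range, where shear lengths usually outperform UMIs. Nor can the pool conceal a dominant site rejected by an alignment filter, because its composition is fixed and all twenty sites are known.

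Use the corrected shear-length counts as usual, and record those fractions on the sheet.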